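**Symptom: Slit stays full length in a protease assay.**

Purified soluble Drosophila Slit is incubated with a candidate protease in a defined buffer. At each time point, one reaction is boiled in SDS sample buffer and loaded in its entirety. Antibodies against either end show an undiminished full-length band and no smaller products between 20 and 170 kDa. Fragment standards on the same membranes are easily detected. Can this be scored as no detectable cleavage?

Most people would take the blot at face value and check whether the enzyme is active. That is the right course here.

A missing C-terminal band misleads when the fragment could have been left behind, as in cleared embryo lysates. Findings there vary between labs, with a band near 80 kDa without collagenase or near 40 kDa after it. Anyone using such lysates should check both sizes and the N-terminal fragment, then test their own medium, pellet and collagenase digest. These reactions, however, contain no matrix, and everything went onto the gel. Collagenase would have nothing to release.

Proceed as usual:

1. Confirm on an unsaturated exposure that the full-length signal matches the zero-time and enzyme-free lanes.
2. Test the protease on a known substrate in the same buffer.
3. If that control fails, check the pH, cofactors and enzyme stock, then repeat.
4. If it works, report no detectable Slit cleavage, giving the enzyme concentration, temperature and incubation time.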